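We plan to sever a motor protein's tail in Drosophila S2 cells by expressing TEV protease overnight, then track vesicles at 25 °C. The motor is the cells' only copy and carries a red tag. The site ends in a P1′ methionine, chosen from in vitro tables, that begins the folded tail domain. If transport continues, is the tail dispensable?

That conclusion rests on an efficiency imported from another setting, and imported figures make new systems seem more familiar than they are. Human serum, for instance, leads people to overstate one transporter's share of cholesterol export into mouse serum, possibly because mice have less of its preferred acceptor.

Your expectation comes from purified digests, so I suspect intact motors could be doing the transport.

In mammalian cells, a site beside a folded domain can stay mostly uncut overnight, probably from restricted access, and P1′ methionine can nearly stop cleavage. Fly cells need their own check. Use glycine, followed by a charged spacer of about ten residues, and confirm that the uncut motor works. Then blot a protease titration, and judge transport only where the full-length band is essentially gone.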